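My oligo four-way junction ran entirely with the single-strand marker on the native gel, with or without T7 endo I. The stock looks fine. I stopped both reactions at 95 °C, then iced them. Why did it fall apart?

The 95 °C stop almost certainly melted it. An oligo junction is held together only by base pairing, and putting it straight on ice gives the dilute strands little chance to find their partners again. That is why the sample without enzyme fell apart too, while your stock is fine.

Next time, stop with EDTA to about 20 to 25 mM, then add SDS to 0.2% and proteinase K to 0.5 mg/ml for 15 minutes at room temperature, since bound T7 endo I can shift the junction. Load in glycerol or Ficoll without formamide or urea, and run a cool 8 to 10% native gel. You should see intact junction without enzyme and faster nicked duplexes with it.

To confirm the cause, split a no-enzyme reaction, heat and ice one half, and run both beside the stock. If the unheated half also dissociates, the arms may be too short to stay paired, so digest at 25 °C, keep at least 50 mM NaCl present and run the gel at 4 °C.

The enzyme may well have cut. If you have any heated sample left, run it on a 12 to 15% urea gel and look for shorter strands in the enzyme lane.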